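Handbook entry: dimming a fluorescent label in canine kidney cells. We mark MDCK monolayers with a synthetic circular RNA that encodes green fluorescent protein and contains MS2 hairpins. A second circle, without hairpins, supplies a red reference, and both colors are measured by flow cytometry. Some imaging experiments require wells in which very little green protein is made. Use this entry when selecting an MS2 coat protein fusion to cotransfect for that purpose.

The customary pick, the circle-decay protein YTHDF2, may remove only about 40% of output, judging loosely from plasmid-made circles.

1. Fuse CNOT7 and DCP1A instead, because each can cut expression over 90% even without a cap or tail to attack.
2. Do not substitute by enzyme function, because disabled CNOT7 still silences while the decapping enzyme DCP2 seems ineffective.
3. Divide green/red at 48 hours by the value for a neutral fusion, aiming for 0.1 or less. This check matters because the supporting evidence covers only luciferase in other cells.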